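Refolding assays measure how fast a fluorescent protein folds by following its returning glow. Some glow probably comes from immature molecules finishing their light-emitting group, and a folding-only model then makes folding seem too slow.

Likewise, a straight line fitted to a sleeping brain's electrical spectrum cannot represent its bend, so reports a lowered bend as a steeper slope. Each model credits an excluded process to an included parameter.

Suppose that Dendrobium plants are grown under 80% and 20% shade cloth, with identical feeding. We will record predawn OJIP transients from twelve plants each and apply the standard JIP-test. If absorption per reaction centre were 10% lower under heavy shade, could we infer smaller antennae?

This estimate also excludes a process, whose variation would be credited elsewhere. The counterpart of maturation or the bend is energy transfer between photosystems, which probably flattens the early rise and depresses calculated absorption. Limited evidence suggests that shaded orchids transfer more, and that correction can raise their relative fluxes by a quarter, enough to overturn this deficit.

Smaller antennae therefore wouldn't follow, because growth light may have changed connectivity. From readings at 50, 100 and 300 µs, 2 ms (FJ) and the maximum (Fm), calculate:

VJ = (FJ−F50)/(Fm−F50)
W = (F100−F50)/(FJ−F50)
WE = 1−[(FJ−F300)/(FJ−F50)]^(1/5)
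C = (WE−W)/[VJ×W×(1−WE)]

Scale each trace's fluxes by its own 1 + C, and present the shade comparison both before and after scaling.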